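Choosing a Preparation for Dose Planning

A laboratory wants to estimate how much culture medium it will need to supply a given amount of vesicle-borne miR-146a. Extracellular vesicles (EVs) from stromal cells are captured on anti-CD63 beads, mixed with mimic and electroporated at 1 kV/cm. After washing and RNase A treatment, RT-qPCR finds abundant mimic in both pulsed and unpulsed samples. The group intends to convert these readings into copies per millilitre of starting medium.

That conversion would overstate the yield. Double-stranded mimic adsorbs to antibody-coated beads and partly survives washing and RNase A. The assay counts loaded cargo, L, together with background, B. When B dominates, copy numbers look generous while the pulsed-to-unpulsed ratio, (L + B)/B, approaches one.

Stronger digestion helps little, so the measurement must be repeated with the beads blocked before they meet the cargo. Suspend the washed EV-beads in half the final volume of electroporation buffer and incubate with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature. Leaving the carrier in, add the remaining buffer and mimic to 10 ng/µL. Compare 0, 1 and 3 kV/cm, since the highest field may load more, and clean up all samples identically.

Base the estimate on pulsed minus unpulsed copies at equal EV recovery, divided by the starting medium volume. First confirm that blocking lowers the unpulsed signal and that detergent plus nuclease removes the gain. The estimate remains provisional because these settings have narrow support, and elution and functional delivery are untested.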